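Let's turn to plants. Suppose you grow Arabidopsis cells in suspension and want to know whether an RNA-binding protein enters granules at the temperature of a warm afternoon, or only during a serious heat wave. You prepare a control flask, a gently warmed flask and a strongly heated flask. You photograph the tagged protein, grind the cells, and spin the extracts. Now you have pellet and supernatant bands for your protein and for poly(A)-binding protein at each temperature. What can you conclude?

A granule protein reaches that pellet lane by passing two tests. It joins a large structure inside the cell, and then it stays attached through grinding, dilution, detergent and centrifugation. After gentle stress, a protein may pass the first test and fail the second. Your marker may pass both, so the preparation looks fine while a difference in stability masquerades as a difference in recruitment.

You therefore need to secure the associations before opening the cells. When heating ends, fix a small sample for microscopy and divide each flask in two, including the control. Collect one half straight away. Bring the other to 1% formaldehyde and keep it in ice water for an hour. Stop the reaction with 0.1 M glycine, then collect and wash the cells.

Break both sets in the same cold buffer with protease inhibitors. Remove debris at 2,000 × g for ten minutes and save some total extract. Spin the rest at 10,000 × g for ten minutes, still at 4°C, and keep both fractions. Give them twenty minutes at 95°C in sample buffer to undo the crosslinks, and run your blots.

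Next, divide pellet by supernatant and compare with the unheated cells, matching fixed with fixed and native with native. Enrichment without fixation means the association is stable. If you see foci and get enrichment only with fixation, it is probably fragile. Formaldehyde can also catch innocent neighbors, so probe for a soluble cytosolic enzyme. If that comes down, fix less and check for intact cells.

I should warn you that this approach has only slight support, and that comes from yeast. Plant cells may need different fixation and spins, so test whether your blots track your foci counts. Finally, check overlap with granule markers at each temperature, because many different structures end up at the bottom of a tube.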